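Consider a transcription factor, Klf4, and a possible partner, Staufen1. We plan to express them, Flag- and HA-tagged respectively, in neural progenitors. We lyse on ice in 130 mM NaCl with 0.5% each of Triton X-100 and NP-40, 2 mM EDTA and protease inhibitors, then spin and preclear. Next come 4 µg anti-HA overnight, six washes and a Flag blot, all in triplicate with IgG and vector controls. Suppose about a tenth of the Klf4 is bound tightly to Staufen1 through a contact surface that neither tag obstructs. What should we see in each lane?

I first ask what differs between my pull-down and its controls besides the protein contact. Only the real pull-down collects Staufen1's bound RNA, so RNA-tethered Klf4 would not cancel against IgG or vector. That could be appreciable without nuclease, but here a tight contact is given. Tethering could add to the band and would not remove it. RNase treatment would matter if I were arguing backwards from the band to direct binding.

I also wonder about overnight EDTA, since Klf4 has zinc fingers. To erase the signal, it would have to unfold a region needed for binding in nearly all the complexes. Nothing places the contact in those fingers, so I would revisit this only after an unexpected blank. Otherwise, cold, near-physiological salt and nonionic detergents should preserve a tight complex through six washes.

Finally, antibody heavy chain runs near 50 kDa, close to Klf4, and differences between the two antibodies could leave unequal background. A directly conjugated anti-Flag avoids this.

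I expect Flag-Klf4, at roughly 55–65 kDa, in every input from cells given that construct. The anti-HA lane from doubly expressing cells should show a clear Flag band in all three replicates, representing up to about a tenth of the soluble Klf4, and probably a few percent after losses. The IgG lane and the anti-HA lane from Flag-Klf4 plus empty vector should be blank or faint, and cells lacking Flag-Klf4 should give no specific band. An HA reprobe should show Staufen1 enriched only where HA-Staufen1 met anti-HA.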